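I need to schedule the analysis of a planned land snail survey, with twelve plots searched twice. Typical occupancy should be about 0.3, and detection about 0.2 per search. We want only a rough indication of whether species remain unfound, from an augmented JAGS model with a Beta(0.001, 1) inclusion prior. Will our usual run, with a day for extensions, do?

Richness chains in these models can stick despite very long runs, which would wreck that timetable. It happens when almost no species are missed, probably because an included species can be switched off only while absent from every plot, a rare event with many well-occupied plots.

My typical snail, though, is recorded on a plot with probability 0.3 × 0.36, or about 0.11. It escapes all twelve about a quarter of the time. Data this sparse tend to mix adequately. The estimate will be wide and perhaps inflated, but we aren't after a reliable count.

I'll book the usual run and spare day, with routine convergence checks.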